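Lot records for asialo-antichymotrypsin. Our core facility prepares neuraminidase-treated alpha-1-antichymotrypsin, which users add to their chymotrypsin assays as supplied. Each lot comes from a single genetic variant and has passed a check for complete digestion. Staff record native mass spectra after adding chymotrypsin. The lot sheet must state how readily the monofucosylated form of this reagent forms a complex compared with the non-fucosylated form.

Glycosidase treatment can mislead when digested protein stands in for intact protein, because a sugar that remains attached may lose its effect. Here the desialylated protein is itself the reagent being described, so measure it directly. No untreated comparison is needed.

1. Run at least three independent incubations with the same substoichiometric chymotrypsin dose. Limiting protease makes the glycoforms compete and leaves free inhibitor to measure.
2. Pair peaks differing only by one fucose (146 Da), and check for overlapping adducts. Branching also influences this inhibitor, so the rest of the composition must match.
3. Calculate R = complex intensity/free inhibitor intensity for each form. This accounts for their unequal starting abundance.
4. Calculate F = R(monofucosylated)/R(non-fucosylated) for each incubation, and report the mean with its uncertainty. Replication shows whether a departure from one exceeds scatter.
5. Keep separate references when F differs from one beyond assay tolerance. This is expected, since antichymotrypsin retains glycan effects after desialylation.
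6. Enter the values as intensity ratios for the reagent as supplied, because they are not equilibrium binding constants.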